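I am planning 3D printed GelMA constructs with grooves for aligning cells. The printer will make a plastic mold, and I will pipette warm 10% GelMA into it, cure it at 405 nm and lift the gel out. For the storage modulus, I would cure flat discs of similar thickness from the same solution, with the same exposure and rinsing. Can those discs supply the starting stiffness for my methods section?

Yes, they can. The time to distrust a cast value is when the GelMA itself is extruded into a gelatin microparticle bath. Those prints can come out more than ten times softer than castings and swell about twice as much, so they must be measured themselves.

In your process, the printer only makes the plastic. The GelMA is pipetted into a mold and cured there, which makes your construct a casting, just like the discs.

Cure the two together, with the light reaching them in the same way, and give them the same rinses and time in medium. Punch 8 mm samples from the flat gels and measure them between sandpaper-faced parallel plates. Workable settings are 37 °C, 1% strain and 0.1 rad/s. Repeat with independent preparations so that you can give a mean and spread.

In the methods section, describe the constructs as GelMA cast in printed molds, and report the discs' storage modulus as their starting stiffness with no adjustment.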